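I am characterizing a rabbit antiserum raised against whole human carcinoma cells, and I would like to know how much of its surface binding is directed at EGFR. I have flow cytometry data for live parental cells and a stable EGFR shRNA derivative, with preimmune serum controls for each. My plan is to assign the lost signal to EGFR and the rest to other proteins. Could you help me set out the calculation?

Establish an EGFR-free baseline before dividing the signal. An shRNA usually leaves some protein on the surface, and your plan would count antibodies bound to it as recognizing something else.

The best choice is a matched EGFR knockout, verified with a monoclonal antibody against the extracellular domain. Stain parental, shRNA and knockout cells together, detaching them without enzymes. Subtract each preimmune signal to obtain P, K and T, respectively. The EGFR fraction is (P − T)/P, and the other-protein fraction is T/P. Your original figure, (P − K)/P, is a conservative estimate that misses about (K − T)/P.

Without a knockout, consider stripping the leftover receptor by limited proteolysis. Selectivity can depend on dose: on malaria-infected erythrocytes, 10 µg/mL trypsin generally removes PfEMP1, while RIFINs reportedly need far more. Those conditions cannot be assumed for EGFR. Titrate the enzyme, and use digested shRNA cells as T only if the receptor's extracellular domain disappears while other surface proteins survive and cells stay intact. If no dose achieves this, report the conservative estimate.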